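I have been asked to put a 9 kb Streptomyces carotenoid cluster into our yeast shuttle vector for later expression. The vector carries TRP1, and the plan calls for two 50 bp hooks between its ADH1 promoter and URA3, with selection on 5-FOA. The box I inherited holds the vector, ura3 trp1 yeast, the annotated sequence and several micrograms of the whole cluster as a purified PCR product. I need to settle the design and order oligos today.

Will 50 bp be enough? Short hooks can fail when they must find a rare, GC-rich fragment in a digest of a whole genome, probably because they recombine too seldom. In that situation I would put arms of about 1 kb on either side of the entire promoter and URA3 cassette, then cut between promoter and gene to retain counter-selection.

My insert, however, is a purified PCR product. Nearly every molecule is the target, and I can match the hooks to its very ends. This is ordinary yeast gap repair, for which 50 bp is routinely sufficient. Rebuilding the vector would add work for little gain, so I will follow the existing plan.

1. I will check that the product includes the complete upstream regions of the outermost genes, since a truncated promoter could leave the cluster silent. I will also confirm on a gel that it is a single band.
2. I will take the terminal 50 bp at each end as hooks, making sure that they resemble neither each other nor the backbone.
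3. I will insert them between promoter and URA3 in their native order and orientation, with a unique PmeI site between them. That comes to 108 bp, within the roughly 130 bp this position tolerates.
4. I will cut the vector completely with PmeI and transform yeast with vector and a molar excess of product. A transformation with cut vector alone will show me the background.
5. I will plate on medium lacking tryptophan and containing 1 mg/ml 5-FOA, which kills cells whose vector has reclosed and restored URA3 expression.
6. I will screen both junctions and the middle by PCR, recover the plasmids and check their restriction patterns. Because PCR can introduce errors, I will sequence the whole insert before handing it on.

The order for the short hooks can go in today.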